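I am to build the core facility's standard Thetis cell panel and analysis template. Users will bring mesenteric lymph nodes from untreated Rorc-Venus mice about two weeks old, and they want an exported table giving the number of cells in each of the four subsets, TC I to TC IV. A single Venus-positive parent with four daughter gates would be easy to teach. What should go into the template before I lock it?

I must give TC I a branch with no Venus gate above it. In these pups' nodes, roughly 40–50% of TC I are reporter-negative, so a shared parent would build that loss into every user's table. TC II–IV are nearly all positive and can stay under Venus.

The new branch will start from live singlets and drop Siglec-F-high events, plus any bearing TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C. It will finish on MHCII-high, NCAM1-positive cells. I'll include CD45 to keep out neural and stromal cells carrying NCAM1. The export will show the total and its two Venus fractions.

Can I promise this will work? For these samples, I can rely on the undercount being real and on this gate being a workable total. I also know that RORγt-Cre, in the line characterised, misses most Venus-negative TC I. For someone bringing adult or inflamed nodes, the size of the loss isn't established. I'll therefore include paired counts from the same tube, with and without Venus, to show those users how many candidate TC I they would exclude, and lock that version.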